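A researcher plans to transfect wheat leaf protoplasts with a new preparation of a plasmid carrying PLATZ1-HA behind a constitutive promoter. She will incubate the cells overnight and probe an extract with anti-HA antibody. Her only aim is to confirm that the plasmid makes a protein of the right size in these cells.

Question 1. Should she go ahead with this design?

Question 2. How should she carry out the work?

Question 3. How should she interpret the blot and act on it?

Answer 1. She should run the ordinary blot as planned, with no proteasome inhibitor. Trouble detecting this protein arises in expanded seedling leaves of stable transgenic wheat, where transcript is abundant but the proteasome helps keep the protein too scarce to see. Such plants call for blotting apices with their nodes or young stems, and for testing their leaf protoplasts with MG132. Her cells also come from leaves, but they will be transiently transfected, and transfected protoplasts give a strong PLATZ1 band without treatment.

Answer 2. She should prepare healthy protoplasts and divide them into three portions. One receives the PLATZ1-HA plasmid, one goes through the procedure without DNA, and one receives a fluorescent reporter to show that transfection worked. After the overnight incubation, she checks the reporter, gently pellets the other cells, and heats them in SDS sample buffer. She loads comparable amounts of the two extracts beside a size ladder and a known HA-tagged protein. Following electrophoresis, she transfers the proteins to a membrane and stains it to confirm even loading and transfer. She then blocks the membrane, incubates it with anti-HA, washes it, applies a suitable secondary antibody, washes again and records the signal.

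Answer 3. She is looking for a band near 32 kDa that is absent from the mock-transfected cells. Such a band would not show that leaves are suitable for screening stable plants, but it fully answers the question she is asking. An empty lane would send her to routine troubleshooting: a weak reporter points to poor transfection, a missing positive control points to the blot, and good controls make the plasmid the next thing to check. If the specific band is there at the expected size, she should accept the plasmid preparation and put it to use.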